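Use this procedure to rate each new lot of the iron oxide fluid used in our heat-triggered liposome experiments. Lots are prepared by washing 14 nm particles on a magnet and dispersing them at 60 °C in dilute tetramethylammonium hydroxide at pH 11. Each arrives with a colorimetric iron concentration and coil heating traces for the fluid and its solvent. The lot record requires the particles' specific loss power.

Iron assays count all iron, whether or not it heats. Fluids etched by warm citric acid therefore need their magnetic mass measured separately. These lots are dispersed in citrate-free alkali, which leaves the cores intact, so total iron serves.

1. Correct the warming slope for solvent heating and heat loss, to isolate the particles' contribution.
2. Multiply by sample heat capacity, to obtain watts.
3. Divide by the sample's grams of assayed iron, since essentially all of it is in particles.
4. Record the result as per total iron, with field amplitude and frequency, because heating depends on both.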